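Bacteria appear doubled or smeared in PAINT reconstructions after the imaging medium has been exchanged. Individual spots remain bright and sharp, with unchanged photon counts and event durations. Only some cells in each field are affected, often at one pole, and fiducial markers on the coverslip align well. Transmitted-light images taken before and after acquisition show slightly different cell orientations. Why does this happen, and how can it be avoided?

The affected cells have most likely moved during the medium exchange. A bacterium attached at only one point can pivot in the flow and settle again, so the reconstruction superimposes two positions, with the greatest displacement at the free pole. Fiducials report only coverslip movement, so they still align.

To confirm this, reconstruct short time windows. Two sharp outlines separated by the exchange indicate a single shift, whereas persistent smearing indicates continued wobbling.

For the next attempt:

1. Improve adhesion. Coat plasma-cleaned or KOH-cleaned coverslips with 0.01 to 0.1% poly-L-lysine, rinse, and apply cells in PBS, since growth medium interferes with binding. Centrifuging them onto the glass helps them lie flat.
2. Anchor fixed cells with a further 10 minutes in 2% formaldehyde after attachment, then quench and wash.
3. Rinse firmly before imaging to remove loose cells, then exchange slowly, away from the field, without draining the chamber.
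4. Take transmitted-light images around every exchange, and reject cells that rotate.

If movement persists, try Cell-Tak or chitosan, or image under an agarose pad containing the probe. Spectrally distinct probes added together may remove the need for an exchange.

Existing data can sometimes be rescued by keeping only the frames from one position, or by registering each cell's before and after images separately. Exclude cells that wobbled or tilted out of focus.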